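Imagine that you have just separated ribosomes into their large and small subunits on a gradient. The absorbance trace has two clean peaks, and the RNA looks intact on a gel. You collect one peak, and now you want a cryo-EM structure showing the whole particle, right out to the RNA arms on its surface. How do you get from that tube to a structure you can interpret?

The usual move is to remove every trace of sucrose to improve contrast, and the trouble is that the sugar may be protecting your particles. Without it, free subunits can aggregate, and their outer RNA can become disordered. Continuous carbon does not guarantee protection. Worse, the sturdy centre can still refine to 2 Å, so you believe all is well.

Remember two numbers: about 12% sucrose while you concentrate, and about 1.2% when you plunge. Dilute your fractions once, sixfold, with a buffer chosen to land at 12%. Spin them down to 2 µM in a concentrator, and make a tenfold dilution at the last moment. We keep sugar at both stages because the harm might occur on the membrane or at the air–water interface. The evidence is slim and comes from human 60S, so try neighbouring concentrations yourselves.

And if an arm is missing? Before you say "flexibility", make the sample again with more sucrose. View both maps at 6 Å, using equally many particles. If the arm comes back, suspect your first preparation.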